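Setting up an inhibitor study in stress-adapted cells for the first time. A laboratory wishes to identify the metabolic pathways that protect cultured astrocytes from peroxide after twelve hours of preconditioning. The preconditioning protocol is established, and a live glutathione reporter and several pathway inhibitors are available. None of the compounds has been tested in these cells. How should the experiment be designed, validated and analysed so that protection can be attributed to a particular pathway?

Compare naive and preconditioned astrocytes, each with vehicle or inhibitor, with and without peroxide. A pathway is implicated when blocking it selectively removes the benefit of preconditioning.

- Pilot each inhibitor at about five concentrations spanning 0.1 to 10 times its published cellular dose. Choose the lowest that inhibits its target without killing unchallenged cells, confirmed by a direct readout such as metabolite labelling.
- Titrate peroxide, starting around 25 to 500 µM, to kill roughly half the naive cells. Fix cell density and volume, and use pyruvate-free medium because pyruvate scavenges peroxide.
- Keep the full twelve-hour preconditioning and add inhibitors 30 to 60 minutes before the challenge to test protection itself. Separately, treat during preconditioning and wash out to test its induction. Continuous treatment can alter the adaptation and hide a pathway's role, as prolonged methotrexate may do in beta cells by also inhibiting NADP+ synthesis. Pilot the timing in your astrocytes. Slow-acting compounds such as BSO need longer.
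- Calibrate the reporter with diamide and DTT, and check compounds for fluorescence. Measure peak oxidation, recovery rate and final plateau, fitting the plateau freely because recovery can be incomplete without being slower. Then measure survival at 24 hours by cell counts, since MTT depends on metabolism.

Use at least three or four independent cultures, randomise well positions and keep DMSO constant. Test the preconditioning by inhibitor interaction with culture as a blocking factor. Equal sensitisation of both groups suggests general defence, although near-complete killing can hide differences.

Confirm hits by knockdown and rescue, or with an unrelated inhibitor. If single inhibitors do nothing, try pairs, because NADPH sources compensate for each other.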